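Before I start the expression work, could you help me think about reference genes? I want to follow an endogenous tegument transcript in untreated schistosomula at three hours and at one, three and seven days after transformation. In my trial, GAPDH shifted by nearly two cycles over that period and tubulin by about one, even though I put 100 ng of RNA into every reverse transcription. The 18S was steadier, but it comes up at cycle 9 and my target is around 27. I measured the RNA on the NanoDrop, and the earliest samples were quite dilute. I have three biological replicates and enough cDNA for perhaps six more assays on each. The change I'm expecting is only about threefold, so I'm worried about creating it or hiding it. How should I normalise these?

I'd normalise to the geometric mean of two or three reference genes validated across these time points. GAPDH alone won't do, because two cycles is about fourfold, more than your expected effect. However, some of that drift may be unequal input, since the NanoDrop is unreliable below roughly 20 ng/µl and contaminants inflate its readings.

- Remeasure any remaining RNA with Qubit or RiboGreen. If both genes came up late in the dilute samples, overestimated input is likely. It can't explain everything, though, because the genes also moved relative to each other.

- Spend four assays on new candidates, one on your target and keep one spare. I'd try PSMD4, NDUFV2, eIF4E and a ribosomal protein gene, since different pathways are less likely to drift together. First check for single products and 90 to 110% efficiency on spare trial cDNA.

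- Keep 18S as a fifth candidate by diluting the cDNA a further thousandfold. That uses almost no material and brings it to about cycle 19. At cycle 9, baseline subtraction is unreliable, so its steadiness needs confirming.

- Run all twelve samples on one plate per gene. Rank the candidates in NormFinder with time point as the group, and cross-check with geNorm, aiming for M below about 0.5. Choose the references before looking at the target.

Subtract the mean reference Cq from the target Cq and analyse those differences, including preparation as a block if each one supplied all four times. Report fold changes relative to three hours with confidence intervals, and check that the trend holds against each chosen reference separately.

If no combination is stable, normalise to fluorometrically measured RNA input, with diluted 18S as a cross-check, and report expression per nanogram of RNA. For any new collection, count the larvae and add an external RNA spike at lysis. That also gives you expression per larva, which helps because RNA content can change during development.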